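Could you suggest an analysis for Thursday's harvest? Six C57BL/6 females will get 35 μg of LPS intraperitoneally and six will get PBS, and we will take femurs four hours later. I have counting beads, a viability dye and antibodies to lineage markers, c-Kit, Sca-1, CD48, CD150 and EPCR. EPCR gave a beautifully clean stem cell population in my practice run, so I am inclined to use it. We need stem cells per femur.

Count live, single Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ cells in both arms. EPCR (CD201) drops steeply on stem cells by four hours after LPS while this population holds its size, so requiring EPCR, with or without Sca-1, would show a loss that never happened.

Divide gated events by bead events, multiply by beads added, and divide by the fraction of the femur stained. Present EPCR positivity and brightness separately, using a fluorescence-minus-one control. Support for the gate's stability is thin, so confirm that Sca-1 and c-Kit histograms overlap between arms.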